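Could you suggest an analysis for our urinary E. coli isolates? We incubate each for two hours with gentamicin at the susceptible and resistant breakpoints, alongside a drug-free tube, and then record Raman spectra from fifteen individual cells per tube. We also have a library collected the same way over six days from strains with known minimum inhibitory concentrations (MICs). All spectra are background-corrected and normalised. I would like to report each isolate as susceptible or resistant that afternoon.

Your breakpoint doses may lie close to an isolate's MIC, where susceptible cells disagree with one another. Some gain nucleic-acid intensity and lose protein intensity, some do the reverse, and others look untreated. Averaging a tube cancels these changes and favours a false resistant call. A linear classifier also struggles, because the responders flank the unchanged cells.

Keep the cells separate. From every spectrum, including controls, subtract the mean drug-free spectrum for that isolate and day. In the library, label untreated susceptible cells "no effect" and susceptible cells at inhibitory doses "effect". Train a radial-kernel support vector machine on these differences over 650–1750 cm⁻¹, tuning it within training folds.

Classify each new treated cell and take the majority per tube. Report susceptible if "effect" wins at the susceptible breakpoint, and resistant if "no effect" wins at the resistant breakpoint. Leave other or conflicting outcomes unresolved.

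Evidence for this approach covers few strains, so first hold out whole days and strains, check calls against broth dilution, and score averaging on the same folds.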